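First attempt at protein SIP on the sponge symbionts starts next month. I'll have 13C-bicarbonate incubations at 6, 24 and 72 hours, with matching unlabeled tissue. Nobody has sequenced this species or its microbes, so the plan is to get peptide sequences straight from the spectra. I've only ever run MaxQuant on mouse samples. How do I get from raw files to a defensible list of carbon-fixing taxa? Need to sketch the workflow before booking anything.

Identify peptides in the unlabeled tissue, then measure their isotope patterns in the labeled samples. De novo sequencing can work, but often resolves only broad groups, so I'd also book a metagenome (20 to 30 Gb) and freeze tissue for it.

1. Pilot first. Check bulk enrichment by IRMS on acidified tissue, and confirm that one unlabeled run contains enough symbiont peptides.
2. Use at least three sponges per time point, with dark incubations if phototrophs are present. Enrich symbionts by filtration and differential centrifugation.
3. Acquire Orbitrap DDA with identical two-hour gradients, 120,000 MS1 resolution and high-resolution HCD spectra, running controls first.
4. Convert to mzML with msconvert and run Casanovo on the controls, using a GPU. Pool peptides of at least nine residues scoring above 0.99. Filter before searching, because wrong variants of the same mass can outscore the true peptide, pass the FDR and cost you its taxon.
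5. Search with Comet or MS-GF+ at 1% FDR against your metagenome or public sponge and symbiont proteins, plus contaminants. Search leftover spectra against the de novo peptides with cleavage disabled, treating that FDR as optimistic. Sponges may need a different Casanovo cutoff, so repeat the search at several and keep the one giving the most replicated labeled peptides from plausible taxa.
6. Quantify label with Calis-p, which suits the low enrichment I'd expect. MetaProSIP is better for distinct heavy envelopes.
7. Assign taxa from the metagenome or with Unipept, equating I and L. Require around five specific peptides, with enrichment above controls across replicates.

The strongest case combines early labeling with fixation enzymes from the same taxon. Late labeling may be cross-feeding, and heterotrophs also incorporate some bicarbonate.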